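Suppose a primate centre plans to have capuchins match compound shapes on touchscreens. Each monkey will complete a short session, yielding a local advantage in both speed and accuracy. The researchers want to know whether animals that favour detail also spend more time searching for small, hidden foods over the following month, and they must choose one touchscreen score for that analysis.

**1. Why not choose whichever score agrees best across odd and even trials?**

Agreement within a session can misrank lasting differences. In young adult humans, blocked Navon reaction-time bias retests near 0.4 over a week, while single-match Kimchi-Palmer reaction-time bias retests near 0.7 even though its split-half tends to be lower. That is grounds for checking the capuchin scores directly.

**2. How should the centre check them?**

It should repeat the same task after a month and correlate the sessions separately for speed and accuracy. It should then resample monkeys 1,000 times to put intervals on both retest and split-half correlations. About 60-75 animals is a reasonable target, perhaps across several centres, as a smaller colony will give wider intervals.

**3. Which result should settle the choice?**

The retest correlation should, because a low split-half from a brief session is no upper bound. A retest near 0.3-0.4 calls for changing the task and testing again. The centre should take a score that repeats near 0.7 into the foraging analysis, even if its halves disagree.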